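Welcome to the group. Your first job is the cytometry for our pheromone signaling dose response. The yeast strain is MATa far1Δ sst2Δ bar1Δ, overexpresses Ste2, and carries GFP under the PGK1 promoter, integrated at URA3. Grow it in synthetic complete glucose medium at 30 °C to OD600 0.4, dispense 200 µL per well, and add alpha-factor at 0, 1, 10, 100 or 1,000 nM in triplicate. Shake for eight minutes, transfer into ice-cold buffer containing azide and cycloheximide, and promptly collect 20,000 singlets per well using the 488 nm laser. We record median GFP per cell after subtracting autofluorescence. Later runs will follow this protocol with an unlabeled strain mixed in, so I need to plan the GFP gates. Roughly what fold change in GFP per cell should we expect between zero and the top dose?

Alpha-factor first has to reach the receptor. Some peptide could stick to the plate, which might matter at 1 nM but hardly at 1,000 nM, and without Bar1 little should be degraded. With Ste2 abundant and Sst2 absent, I expect strong signaling at the top dose within minutes.

From there the signal passes through Fus3 to Ste12, which activates promoters such as FUS1. But this GFP is driven by PGK1, a constitutive glycolytic promoter, and integration at URA3 doesn't make it pheromone responsive. Even an indirect effect on transcription would have little time to show. Eight minutes is short for transcription, translation and chromophore maturation, and any new protein joins a large existing pool. GFP made before the cycloheximide could still mature afterward, but only slowly on ice and about equally across doses.

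Could the existing GFP go anywhere? No degron or fusion is described, so I have no reason to expect it to be degraded or to follow Ste2 into the vacuole. Could the cells get bigger and therefore brighter? Deleting FAR1 prevents the usual arrest, and eight minutes is too short for shmoos or appreciable growth anyway, given a typical doubling time of about 90 minutes.

Next comes the stop buffer. Azide depletes ATP and can lower cytosolic pH, which can dim GFP, but every well gets the same cold buffer and is read promptly. That could shift absolute brightness without producing a dose dependence. At the cytometer, pheromone-induced sticking could make two cells look like one bright cell, but the exposure is brief, only one mating type is present, and I'm collecting singlets. The peptide itself adds no fluorescence at 488 nm.

That leaves GFP as an identity marker, which fits the plan to mix in an unlabeled strain. PGK1 expression should put these cells well above autofluorescence, so the two populations should separate equally well at every dose.

I expect a fold change of about 1.0, with perhaps 5 to 10% well-to-well scatter as a typical allowance, and I'm very confident of that. I'd use one fixed GFP-positive gate across the whole dose series.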